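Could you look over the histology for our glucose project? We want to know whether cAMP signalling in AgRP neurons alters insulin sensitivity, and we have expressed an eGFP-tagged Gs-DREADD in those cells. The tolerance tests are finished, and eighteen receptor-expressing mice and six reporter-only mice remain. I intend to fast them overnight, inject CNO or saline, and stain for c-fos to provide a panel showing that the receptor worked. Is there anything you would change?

Change the main stain to phosphorylated CREB (pCREB). Although CREB helps regulate the Fos gene, Gs signalling in AgRP neurons can phosphorylate it without any detectable rise in c-fos. Your proposed panel could make a functioning receptor look dead and cast doubt on sound glucose data.

Drop the overnight fast as well, because it raises pCREB by itself. Reserve a few mice for a 20-hour fast as a positive staining control, and keep the others fed.

Early in the light phase, split the fed receptor mice between saline and intraperitoneal CNO at 1 mg/kg. Give the reporter-only mice CNO, and perfuse everyone two hours after injection. Use an anti-GFP antibody, since working amounts of receptor may not visibly fluoresce. For each animal, divide the number of pCREB-positive labelled cells by the total number of labelled cells. You want that fraction to be higher in the receptor-plus-CNO group than in either control.

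Stain adjacent sections for c-fos, because its lack of response rests on little evidence and your expression level may differ. Keep every mouse in the analysis whatever that stain shows.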